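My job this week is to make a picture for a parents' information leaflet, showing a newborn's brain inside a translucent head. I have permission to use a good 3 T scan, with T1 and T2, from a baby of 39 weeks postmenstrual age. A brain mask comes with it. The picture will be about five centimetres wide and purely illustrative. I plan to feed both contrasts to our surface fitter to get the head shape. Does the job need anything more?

I should first ask what depends on this surface. I know that giving a fitter T2 alongside T1 can make a newborn's outer scalp worse, judged against outlines drawn on T1. The average moves only a little, while some patches can move much further. Nobody has established why. It matters when someone relies on the scalp's position at a particular spot, such as beneath a sensor, and for that I would threshold the T1 automatically.

Here the surface only has to look like a baby's head. Nobody will take a distance or a coordinate from it, and fitting with both contrasts is adequate for rough display. The print will also be around half life size or smaller, so a patch that is a few millimetres out will not change what a parent understands. Tracing slices to compare methods would not alter my choice.

I will work in this order.

1. I will scroll through both volumes to make sure the crown and the back of the head are included, because a cropped head would look alarming.
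2. I will align T2 with T1 and check the overlay, since the fitter expects matching images.
3. I will run the fit on both and export the outer scalp mesh.
4. I will turn the brain mask into a second mesh in the same coordinates and confirm that it sits inside the first.
5. I will smooth the scalp lightly, make it translucent and choose a view without recognisable facial features.
6. I will print a proof at final size and look for obvious dents or spikes.
7. I will put "display only" in the mesh's filename so that nobody borrows it for measurements.

The two-contrast fit is enough for this leaflet, and I will use it.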